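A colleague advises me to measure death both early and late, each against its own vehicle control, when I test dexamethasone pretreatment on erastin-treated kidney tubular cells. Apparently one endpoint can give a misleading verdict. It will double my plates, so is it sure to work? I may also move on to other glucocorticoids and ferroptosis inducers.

Yes, in the human proximal tubular line where this behavior is known, it reveals what one endpoint misses. Pretreated cells show more death than vehicle controls after 16 h of erastin and less after 24 h. Stop early and you would take the sensitization for a lasting lead. Look only late and you would never see it.

Split one plating between two harvests. Give both 16 h of 1 µM dexamethasone or the matching solvent, then add 5 µM erastin. Each harvest needs wells that receive no erastin and wells that receive erastin with 1 µM ferrostatin-1. Also confirm rescue with 50 µM deferoxamine, on its own, before you describe the death as ferroptosis.

Take the first reading as erastin begins to kill and the second when much of the vehicle group has died. Start with 16 h and 24 h. You can use annexin V/7-AAD cytometry, or LDH release divided by the total after lysis and multiplied by 100. Compare the groups within each harvest, and do the whole experiment on three independent platings.

If their order switches, report the two times individually. If it does not, sample once more: earlier if you found nothing but protection, and later for any other outcome. Then report what happened over those hours. Don't try to save plates by measuring ferritin, which is high even during sensitization.

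What I cannot promise is a reversal with another line, glucocorticoid or inducer. In the same cells, dexamethasone protects against sorafenib and FINO2 at 24 h, and leaves death unchanged with RSL3 at 6 h or FIN56 at 48 h, but those facts say nothing about a switch over time. Paired readings are how you would find out. Order the extra plates, begin with dexamethasone and erastin, and give each later combination its own early and late harvest.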